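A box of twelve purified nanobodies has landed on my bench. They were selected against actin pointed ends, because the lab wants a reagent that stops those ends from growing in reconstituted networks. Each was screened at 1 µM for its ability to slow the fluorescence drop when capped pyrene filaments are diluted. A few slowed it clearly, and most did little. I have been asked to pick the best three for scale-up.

The screen watched shrinking ends, yet the reagent has to work on growing ones. A binder might obstruct incoming monomers without holding the last subunits in place. It could then look nearly inactive at 1 µM in this screen while blocking growth at tens of nanomolar. Picking today's top three could discard my best reagent.

All twelve therefore go into an elongation titration, alongside tropomodulin. I'll preincubate each with seeds (0.8 µM F-actin, 8 nM capping protein) and start growth with 2 µM actin carrying 8% pyrene label. Concentrations will run from about 1 nM into the micromolar range, extending until each midpoint is bracketed. Initial slopes relative to the nanobody-free control go into r = 1 − A·c/(K + c), where c is concentration. I want a low midpoint K and a maximal inhibition A near one.

I don't know that nanobodies separate these activities, since the evidence comes from a single capper family. The titrations will tell me. Before scale-up, I'll check the finalists for monomer binding by sedimentation velocity and for unchanged barbed-end growth by microscopy.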